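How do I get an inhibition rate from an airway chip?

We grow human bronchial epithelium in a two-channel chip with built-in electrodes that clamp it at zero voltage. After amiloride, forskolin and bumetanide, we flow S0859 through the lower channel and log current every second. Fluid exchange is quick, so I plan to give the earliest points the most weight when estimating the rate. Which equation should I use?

Use I(t) = I∞ + A·exp(−t/τ), where I∞ is the eventual current and A the amplitude, but distrust those early points. They can contain a small, temporary increase caused by S0859, which masks the start of inhibition however fast your exchange is. Its persistence under CFTR block and sensitivity to CaCCinh-A01 suggest calcium-activated chloride channels, though only pharmacology supports this.

Measure it on a matched chip by adding CFTRinh-172 before forskolin, with a vehicle run for comparison. You then have three choices.

- Begin fitting after the increase has ended in that control.
- Pretreat the upper channel with the least CaCCinh-A01 that works, after confirming that it abolishes the increase without reducing CFTR current.
- Subtract the baseline-corrected control, but only if it returns to its starting level. Some preparations show a sustained fall without CFTR, and subtracting that discards real inhibition.

None is validated for kinetics, so compare methods and try later windows. Your τ will include drug access. If the increase overlaps most of the decay, settle for plateau inhibition.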